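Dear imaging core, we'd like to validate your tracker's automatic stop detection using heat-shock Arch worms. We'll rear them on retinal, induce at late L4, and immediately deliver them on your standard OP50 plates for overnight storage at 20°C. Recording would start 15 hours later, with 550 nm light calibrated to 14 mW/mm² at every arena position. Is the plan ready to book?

Uneven illumination is what users generally fear, but calibrating every position settles that.

We'd change the handover, which leaves a slowly forming protein dependent on leftovers of an essential ingredient. If those leftovers decline before the protein is ready, it stays inactive until more is supplied. Your worms' free retinal will probably be insufficient about 6 hours into storage, and Arch takes about 12 to develop its full effect. Essentially no animals would stop, so you would have nothing to validate against and might blame the detector.

Please make sure that retinal feeding continues while Arch accumulates. Deliver the induced worms on your own plates, seeded with bacteria containing 500 µM retinal, and we'll store them in the dark until the 15-hour recording. If you prefer our standard plates, transfer 24 hours after induction and book a slot within the following day, during which the loaded Arch will keep working.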